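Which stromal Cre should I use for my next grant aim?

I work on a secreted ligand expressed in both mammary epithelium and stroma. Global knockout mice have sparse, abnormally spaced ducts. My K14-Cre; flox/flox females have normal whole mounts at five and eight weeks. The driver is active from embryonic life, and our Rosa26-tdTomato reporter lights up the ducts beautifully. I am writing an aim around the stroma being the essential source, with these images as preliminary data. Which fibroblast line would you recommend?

Your evidence of deletion comes from Rosa26, which is a different locus from your gene. Cre can recombine a reporter readily while leaving another floxed allele intact in many of the same cells. Because your ligand is secreted, those cells could support the entire duct. Settle this before building an aim on a fibroblast line.

1. Measure your own allele. Sort basal and luminal cells during pubertal branching and quantify the floxed exon against a reference locus, relative to Cre-negative controls. If the deleted fraction is p, the null-cell fraction lies between max(0, 2p − 1) and p. At 70% deletion, 30–60% of cells retain a working copy.

2. Add an independent epithelial driver, such as a suitable MMTV-Cre line, with Cre-only controls. Efficiency depends on the pairing of driver and allele, so a later line can reveal a defect that an embryonic one missed. Validate it too, since MMTV-Cre can be mosaic. If loss is partial, consider flox/null animals.

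3. Let the global knockout determine the measurements. Score branch angles and spacing normalized to gland size.

4. Examine several ages, concentrating on ducts formed after each driver becomes active, and report the fraction of animals affected.

5. If the drivers disagree, compare their deletion efficiencies and expression domains. Exclude deletion outside the epithelium before assigning a defect to it.

6. Word the preliminary data this way: "No branching defect was detected in K14-Cre; flox/flox females at five or eight weeks. Because deletion may be incomplete, this does not exclude an epithelial requirement." Save "dispensable" for timely, near-complete loss, preferably with both drivers agreeing, and only for the ages and traits examined.

Groups have had mixed experiences with this, and your K14 cross may be fine. The first step will tell you. I would write the aim to test both compartments, because a stromal phenotype would not rule out an epithelial role.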